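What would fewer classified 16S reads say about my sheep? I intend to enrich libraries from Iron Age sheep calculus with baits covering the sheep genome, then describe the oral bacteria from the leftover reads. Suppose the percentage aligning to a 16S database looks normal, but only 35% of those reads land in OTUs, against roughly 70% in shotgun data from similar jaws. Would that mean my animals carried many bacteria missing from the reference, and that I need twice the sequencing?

That result would establish neither conclusion, because you would be comparing captured libraries with uncaptured ones.

In ancient human calculus, the whole human genome capture workflow roughly halves the fraction of apparent 16S reads assigned to OTUs, while the proportion aligning to 16S does not fall. The cause is unknown. Sheep baits are a different protocol, so treat this as a risk to test before you propose unusual bacteria.

A lower percentage also cannot tell you whether you have lost anything. You might have fewer usable reads, more unassignable ones, or both. Here is how to find out.

1. Take a few libraries and sequence each one before and after capture.
2. Subsample each pair to the same total read count, and use identical trimming, duplicate removal, alignment and OTU picking.
3. Count unique apparent 16S reads and unique assigned reads. Divide each by the millions of reads sequenced, including duplicates, since you pay for those too.
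4. Compare assignment rates within each pair. If the uncaptured version is just as low, capture does not explain it, and you should look at the samples and the reference.
5. Compare unique assigned reads per million, which is the number that decides your spending. If it holds while the rate falls, unassignable reads are swelling the 16S count, and you need no extra depth.
6. If it falls, the loss is real. Deeper sequencing is the first thing to try. Multiply your planned depth by the yield before capture divided by the yield after, then confirm that the added data contain new unique assigned reads.
7. Choose a rarefaction depth from the assigned counts, and compare the paired profiles at that depth before interpreting any taxa.

If there is enough library, keep an uncaptured aliquot and describe the bacteria from that. If there is not, budget from the captured libraries' own unique assigned yield.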